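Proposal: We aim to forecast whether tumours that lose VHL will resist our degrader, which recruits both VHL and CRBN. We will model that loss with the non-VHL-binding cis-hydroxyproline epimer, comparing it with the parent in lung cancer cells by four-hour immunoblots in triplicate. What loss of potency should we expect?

Review: The design disables one of two mechanisms and scores an endpoint that either can produce. Whatever remains active then tends to hide the importance of what was removed. Annexin A2 on cultured endothelial cells illustrates this: two proteases clip it to nearly the same size, so inhibiting either leaves a similar band.

Here CRBN continues to degrade the target, and there is a further complication. The epimer can match or surpass the parent even when VHL matters greatly, probably because more of it becomes available inside cells. That explanation has limited support, but the applicants might see no loss of potency and wrongly forecast that VHL-deficient tumours will stay fully sensitive.

A resistant tumour would encounter the parent, so they should test that same molecule in matched wild-type and VHL-knockout cells, measuring rates as well as potency. Before interpreting the epimer, they should compare both compounds' CRBN engagement in live and lysed cells. Similar binding in lysate, with stronger engagement by the epimer in intact cells, would point to unequal exposure.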